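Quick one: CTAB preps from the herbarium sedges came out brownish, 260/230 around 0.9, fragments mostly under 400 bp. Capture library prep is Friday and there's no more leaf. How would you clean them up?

I'd do a SPRI bead cleanup at 1.8x, or 2.5x if much of the DNA is near 100 bp. Wash twice with fresh 80% ethanol, dry briefly, and elute in about 25 µL of warm 10 mM Tris, pH 8. Try part of your least precious extract first, and keep every supernatant until you've checked recovery by Qubit.

The brown is probably oxidized polyphenols, with polysaccharides or salts adding to the low 260/230. If color follows the DNA through the beads, pass it through a Zymo OneStep PCR Inhibitor Removal column. If the extract is viscous and the beads clump, dilute it before binding. Without beads, use a silica cleanup column at the binding ratio for short fragments. I'd avoid reprecipitating, which tends to bring the pigment down too.

Don't chase a perfect ratio, because each round costs DNA and absorbance is unreliable at low concentrations. A better test is to spike some cleaned extract into a PCR that normally works. If it still amplifies, go ahead, even with a faint tint. If it doesn't, use less extract in the library.

On Friday, skip shearing, dilute the adapters to suit the input, and omit size selection apart from removing adapter dimers. Hold back half of each extract if yield allows.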